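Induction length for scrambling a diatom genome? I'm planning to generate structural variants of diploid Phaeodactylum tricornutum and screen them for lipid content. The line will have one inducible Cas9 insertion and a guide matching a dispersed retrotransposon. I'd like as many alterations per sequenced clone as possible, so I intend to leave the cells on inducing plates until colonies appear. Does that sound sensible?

Compare it with a brief induction before committing your screen. In hybrid diploid budding yeast with one inducible CAS9 copy and a Ty1 repeat guide, inducing plates leave about one cell in a thousand alive, mostly without CAS9. Those clones average around three alterations, about the same as after a few hours of induction, which most cells survive. A yeast result can't tell us what your diatom will do, but the same behavior would cost you most of your library for no gain.

Divide one culture three ways: no inducer, a short pulse followed by noninducing plates, and continuous induction. Count the colonies, then run a Cas9 PCR on roughly 20 from the continuous group.

- With few colonies, mostly lacking Cas9, pulsing is the first thing to try. Keep those clones for sequencing, and score the Cas9 loss apart from other changes.
- With few colonies that retain Cas9, check that they can still cut, and try pulsing to recover more.
- With plenty of colonies, verify cutting and sequence several from each group. Choose the long treatment only if it gives more alterations.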